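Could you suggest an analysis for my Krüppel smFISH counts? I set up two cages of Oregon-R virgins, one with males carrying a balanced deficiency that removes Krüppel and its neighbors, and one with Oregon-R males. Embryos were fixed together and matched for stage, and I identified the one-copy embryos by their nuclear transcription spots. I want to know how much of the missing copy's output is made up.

Divide the mean count in your one-copy embryos by the control mean to get R, and report 2R − 1 as the fraction made up. Resample whole embryos within each group for a confidence interval. A ratio of 0.5 means no compensation, and 1 means full compensation.

This comparison can mislead when mothers carry a multigene deficiency, since their altered eggs may boost even a zygotic gene. Yours came through the fathers, and both cages had Oregon-R mothers. Maternal genotype is already matched, so go ahead with the counts you have.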